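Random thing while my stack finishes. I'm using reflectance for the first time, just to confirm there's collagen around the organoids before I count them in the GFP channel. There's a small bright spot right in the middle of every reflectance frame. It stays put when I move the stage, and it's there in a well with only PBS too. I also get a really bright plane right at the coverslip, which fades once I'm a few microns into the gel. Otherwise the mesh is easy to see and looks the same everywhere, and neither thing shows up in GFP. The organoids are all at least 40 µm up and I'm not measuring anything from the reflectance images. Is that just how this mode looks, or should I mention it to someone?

That's just how reflectance looks, and there's nothing to report. The central spot is laser light reflecting off lens surfaces inside the microscope, which is why it stays put when the stage moves and appears with PBS alone. The bright plane is the reflection where glass meets gel, caused by the change in refractive index. Neither appears in GFP because the emission filter blocks the laser wavelength.

Your organoids are well above the coverslip glare and you can see the mesh clearly, so the images already tell you what you need. Let the stack finish and count as planned.

If you later want a clean picture for a slide, move the organoid away from the spot, or zoom in and pan the scan area off center. Start the stack 5 to 10 µm above the glass and set the gain on the fibers there. That bright plane is also a handy zero for checking how high each organoid sits.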